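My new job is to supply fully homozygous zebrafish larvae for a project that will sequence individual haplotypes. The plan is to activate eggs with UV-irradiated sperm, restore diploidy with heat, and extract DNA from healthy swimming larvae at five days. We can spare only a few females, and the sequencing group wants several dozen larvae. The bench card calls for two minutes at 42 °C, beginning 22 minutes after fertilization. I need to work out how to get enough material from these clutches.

Before production starts, I must compare an 18-minute shock with the card's time in split clutches, counting healthy diploids per egg treated. Zygotes don't tolerate heat equally throughout the first cycle. There is a short peak at 18 minutes, and by 20 tolerance is already poor. The peak probably reflects the stage being heated, near the end of pronuclear fusion, though nobody knows the mechanism.

Of gynogenetic diploids that look normal at one day, I can expect about 60% to inflate a swim bladder with the 18-minute shock, and about 40% with one at 12 or 24. But those are already selected embryos. Whether I would get more from a given number of eggs is an open question, since fewer might get that far.

These are my steps.

1. I will fertilize in vitro, so each clutch shares one clock, and hold the eggs at 28 °C.
2. I will fix and stain unshocked embryos every two minutes to see when fusion ends here.
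3. I will split several clutches equally among start times of 12, 16, 18, 20, 22 and 24 minutes, recording the egg count in every portion.
4. Each portion will get two minutes at 42 °C and go back to 28 °C. I won't alter these conditions, because the peak may not carry over to others.
5. As a first sort, I will keep embryos that stall at either one or two cells and then cleave normally. I will remove those that never stall, cleave irregularly or have acellular patches.
6. I will score appearance at one day and swim bladders at five, and confirm diploidy with chromosome spreads on a sample.
7. I will divide the diploids with swim bladders by the original egg count.

If 18 minutes or a time close to it gives the most per egg, I will rewrite the card. If it shows no advantage, or leads only among sorted embryos, I will stay at 22.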